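A bacterial culture gives off heat in successive bursts as its metabolism shifts. An additive may transform a later burst while barely altering the initial growth rate, in which opposing changes can also cancel. More generally, one number for a system with several parts can make a strong, localised effect appear negligible.

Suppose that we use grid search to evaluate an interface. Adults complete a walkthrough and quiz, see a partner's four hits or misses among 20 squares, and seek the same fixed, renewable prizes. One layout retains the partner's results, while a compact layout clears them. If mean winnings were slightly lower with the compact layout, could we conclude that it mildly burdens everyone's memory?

Winnings are summarised across users much as the culture is summarised by one rate, and a subgroup could be the sensitive burst. A severe problem for some would be dismissed as a minor cost for all. Unlike bursts, however, subgroups don't show up as stages of a curve, so they must be found in individual choices.

Clearing a demonstration can lead a minority of adults, even well-prepared ones, to copy it whole, failures included. The explanation is unknown. Before concluding anything about memory, identify users who duplicate the partner on at least half the trials containing a miss. Compare their numbers across layouts, and describe the difference in winnings with them and without them.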